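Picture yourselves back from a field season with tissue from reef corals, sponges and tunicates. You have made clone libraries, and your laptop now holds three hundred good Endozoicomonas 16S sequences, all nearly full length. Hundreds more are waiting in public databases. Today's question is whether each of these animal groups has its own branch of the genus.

Most people would put everything into one tree, but these bacteria can carry dissimilar 16S copies, so one organism lands on several branches. Instead, learn from complete genomes which positions consistently distinguish those copies. Classify your sequences, classify the downloads too, and work on each type separately. Roughly one sequence in three may fall outside the majority type.

Now build three trees, using parsimony, likelihood and Bayesian inference. Why three? Because two splits in three can still differ between methods. Rest your host-specificity claims on the clades that every tree shares.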